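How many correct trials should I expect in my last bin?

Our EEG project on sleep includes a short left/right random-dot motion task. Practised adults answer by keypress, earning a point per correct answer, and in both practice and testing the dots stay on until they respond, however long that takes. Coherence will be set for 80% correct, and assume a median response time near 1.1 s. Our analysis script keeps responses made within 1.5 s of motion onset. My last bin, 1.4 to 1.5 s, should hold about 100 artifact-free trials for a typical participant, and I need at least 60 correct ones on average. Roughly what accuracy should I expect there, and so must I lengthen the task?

Carrying 80% over to a particular response-time bin is justified in the simplest evidence-accumulation account, where evidence quality is constant and people respond on reaching a fixed, symmetric threshold. Accuracy is then independent of decision time. I need to see how closely this task meets those conditions.

The dots remain visible until the keypress, so evidence keeps arriving and late answers do not depend on a fading memory. A deadline could provoke guesses just before 1.5 s, but that limit exists only in the analysis script. Participants never encounter it in practice or testing, so they have no reason to change strategy there. Discarding later responses cannot alter the accuracy of those between 1.4 and 1.5 s.

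Constant evidence quality is less exact. Attention fluctuates, perhaps more so in a sleep project, and poorer trials tend to be both slower and less accurate. People earning points may also relax their threshold as time passes. Both effects suggest some decline, but how far out is this bin? With a median of 1.1 s and an ordinary right-skewed spread, I would place it around the 70th to 80th percentile. It is last only because the script stops there, and lies well short of the extreme tail where long lapses collect. I would allow a drop of several percentage points.

Taking the stated 100 artifact-free trials, accuracy near 75% gives about 75 correct. Binomial scatter is a little over four trials per participant, and the requirement concerns the average anyway. Missing it would take accuracy below 60%, close to guessing, at a fairly ordinary response time, and nothing in this design points to that.

I would expect about 75% correct, plausibly 70 to 80%, giving roughly 75 correct trials in the last bin. The exact figure is an estimate, but I am confident the average will clear 60. Keep the task at its current length.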